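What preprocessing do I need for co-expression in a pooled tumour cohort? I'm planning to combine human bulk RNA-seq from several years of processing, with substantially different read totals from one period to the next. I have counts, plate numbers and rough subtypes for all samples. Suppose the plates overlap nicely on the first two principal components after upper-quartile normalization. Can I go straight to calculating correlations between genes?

Many genes in bulk tumour data have counts that are not proportional to library size. Some outpace it, some hardly move and some decline. Dividing them all by one number leaves the fast risers trending upward and makes the flat ones trend downward, which can happen even with your overlapping plates on PCA.

So no, correct first. Scaled cohorts like yours show strong correlations that microarrays don't, and miss some that microarrays find. Leftover trends are the likely explanation, though library size may be standing in for other batch differences.

Use RUV-III with pseudo-replicates, which estimates library-size and batch variation together and removes it from each gene separately. Give it log raw counts and control genes that reflect unwanted variation with little biological signal. To make the replicates, average same-subtype samples on each plate that has at least two or three, then match those averages across plates by subtype.

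Try several numbers of factors, checking each gene's Spearman correlation with raw library size. Pick a fit that reduces that dependence and retains known biology, and use it for your co-expression work.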